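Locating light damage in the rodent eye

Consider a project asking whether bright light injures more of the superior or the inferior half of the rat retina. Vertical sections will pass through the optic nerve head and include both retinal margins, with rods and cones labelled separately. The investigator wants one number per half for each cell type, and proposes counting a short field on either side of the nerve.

Short fields describe local loss, and a convenient landmark need not bisect the tissue. Pigmented adult zebrafish illustrate the consequence. Their nerve head is ventral, and after diffuse light injury the neighbouring counts detect rod loss only dorsally, while most of the central rod lesion is ventral to the arc midpoint.

To compare halves, measure the complete retinal curve and split it into two equal lengths. Mark each cell type's lesion separately, holding a fixed threshold where loss is graded. In zebrafish, a rhodopsin in situ signal reduced by at least half serves for rods. Then calculate, for each side, extent = 100 × damaged length ÷ half arc.

Is this certain to change the answer in rats? No. The reversal is known in zebrafish and may not carry over. What you can rely on is that the two parts being compared are equally long. To see whether the divider matters, apportion one set of rod borders from both nerve and midpoint and look for a switch in the worse side. Adopt the midpoint for the final table.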